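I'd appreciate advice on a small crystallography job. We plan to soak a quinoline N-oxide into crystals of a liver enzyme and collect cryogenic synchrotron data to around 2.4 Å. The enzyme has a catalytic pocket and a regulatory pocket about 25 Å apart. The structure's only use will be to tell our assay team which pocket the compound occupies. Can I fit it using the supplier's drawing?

A quick fit could, at worst, give you the wrong isomer with one oxygen about 2.5 Å out of position. Quinoline N-oxides can appear in synchrotron structures with the oxygen on a ring carbon, as happens in *Bacillus anthracis* IMP dehydrogenase. That matters when someone needs the bound molecule's exact identity or wants to interpret that atom's hydrogen bonds.

You are choosing between pockets 25 Å apart, however. The density for the whole ring system answers that question, and it will be in the same pocket wherever the oxygen is attached. Comparing isomers would add nothing to your answer.

Refine the protein, then inspect the difference density in both pockets. Look for a flat feature large enough for the quinoline, and make sure that buffer, cryoprotectant or a few waters would not explain it better. Generate ordinary restraints from the drawing, fit the ligand wherever the density is convincing, and check its occupancy and B-factors after refinement. Go ahead with the supplied compound, and tell the assay team which pocket it fills.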